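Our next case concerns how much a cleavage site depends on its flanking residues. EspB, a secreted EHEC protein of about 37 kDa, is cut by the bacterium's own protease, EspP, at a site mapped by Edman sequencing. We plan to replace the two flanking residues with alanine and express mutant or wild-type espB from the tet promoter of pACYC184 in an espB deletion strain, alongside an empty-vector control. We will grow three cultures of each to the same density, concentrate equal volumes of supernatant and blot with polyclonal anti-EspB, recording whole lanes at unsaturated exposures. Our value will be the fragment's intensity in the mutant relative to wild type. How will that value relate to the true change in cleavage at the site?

The fragment's intensity reflects how much EspB reaches the supernatant, what fraction is cut, and how well the product persists and is detected. The comparison isolates cleavage if the other factors are similar between constructs.

The first risk is that the substitutions reduce EspB production or secretion. Halving the supply could halve the fragment without any change in susceptibility. However, both constructs share a promoter, vector and host, and two alanines are unlikely to disrupt export unless they lie in the N-terminal secretion or chaperone-binding region. Whole lanes also expose this problem: impaired cleavage preserves or increases intact EspB, whereas impaired supply weakens both bands. A polyclonal antibody should be little affected by two substitutions.

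The second risk is that EspP cuts a nearby bond in the mutant, producing a fragment of indistinguishable size. This would understate the loss at the original site, but it requires an efficient alternative within a few residues, and nothing given indicates one. It would merit Edman sequencing if substantial mutant fragment remained. Finally, if wild-type EspB were almost completely consumed, the endpoint would understate a difference in rate. The intact band will show whether that applies.

The value should therefore be a reasonable, semiquantitative estimate of the relative amount of cleavage, falling roughly in proportion to the true reduction. Comparing fragment with fragment plus intact EspB in each lane provides a check from the same blot. The value approximates a ratio of cleavage rates only while a substantial share of the substrate remains uncut.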